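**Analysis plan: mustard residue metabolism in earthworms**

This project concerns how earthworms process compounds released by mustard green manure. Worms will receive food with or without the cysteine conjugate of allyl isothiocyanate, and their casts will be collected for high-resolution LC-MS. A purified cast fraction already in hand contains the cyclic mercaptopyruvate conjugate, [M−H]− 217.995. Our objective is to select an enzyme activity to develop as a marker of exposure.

The natural first choice would be an aminotransferase assay. We will defer that choice because purification can generate this hydroxy product from a 4-amino analogue that still holds the cysteine nitrogen. That behavior is known only for sulforaphane in one beetle, so we will check whether it applies here.

The primary analysis will use fresh cast extracts from both diets, without cleanup. We will search for an earlier reversed-phase peak at m/z 217.011, then reanalyze after each purification step. Its decline alongside a rise at 217.995 will indicate conversion, in which case hydroxy amounts will be reported as including converted precursor.

We will next feed conjugate containing [¹³C₃,¹⁵N]cysteine. Nitrogen retention predicts a four-dalton shift for the amino form, against three for the hydroxy form. Retention time will separate them at nominal 221.

Retained ¹⁵N will direct us toward enzymes that oxidize amino groups, without excluding parallel transamination. Tissue extract time courses will test oxygen and keto acid requirements. We will select aminotransferases if turnover needs a keto acid and both fresh casts and brief incubations lack the amino form.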